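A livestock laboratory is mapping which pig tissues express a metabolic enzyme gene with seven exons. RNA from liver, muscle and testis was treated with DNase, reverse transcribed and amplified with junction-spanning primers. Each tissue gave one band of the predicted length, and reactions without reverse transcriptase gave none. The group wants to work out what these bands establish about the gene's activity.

Begin with what makes a band. Any cDNA carrying both primer sites at the right spacing contributes to it. Spliced mRNAs are sometimes reinserted into the genome as retrocopies, and recent copies preserve those sites, their spacing and the exon junctions. Therefore:

Amplifiable cDNA = parental cDNA + cDNA from every matching, transcribed retrocopy.

Junction primers accept both terms. Both originate as RNA, so DNase and no-RT controls cannot separate them. Even deleting the parent would leave the second term, and a normal-sized band. Only sequence distinguishes the terms, which leads to these steps.

1. List the possible contributors first. Search pig assemblies with the spliced mRNA for intronless matches, including inside other genes' introns. Keep candidates even if expression databases omit them. Without a suitable assembly, amplify genomic DNA with intron-spanning primers, where a cDNA-sized product suggests a copy.

2. Align the copies with the parent, including untranslated regions. Find a restriction site present only in the parental amplicon, or place primer 3' ends on differences.

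3. Run each tissue's product digested and undigested. Fragments demonstrate parental expression. Include pure parental product to verify complete digestion and, if available, knockout material, which should lack fragments. Heteroduplexes between parent and copy can resist cutting, so the uncut fraction does not measure copy abundance.

4. Clone the products and sequence several, since one band may hold several copies. Variants that match a genomic locus identify the source and exclude polymerase error.

5. Confirm that each product requires reverse transcriptase. If you need to know whether a copy makes its own capped transcript, use cap-dependent 5' RACE.

If no transcribed copy matches, the second term vanishes and the bands can be read normally. Evidence on how often that term matters, or how large it is, remains thin, so check it for this gene in each tissue.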